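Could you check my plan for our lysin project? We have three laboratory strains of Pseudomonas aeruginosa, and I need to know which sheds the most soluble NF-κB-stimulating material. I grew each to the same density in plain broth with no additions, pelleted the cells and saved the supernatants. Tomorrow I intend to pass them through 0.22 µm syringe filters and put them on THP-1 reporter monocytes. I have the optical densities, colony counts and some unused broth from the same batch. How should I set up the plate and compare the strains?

Go ahead and filter them. Filtration becomes a concern when bacteria have been killed with a lysin, because the enzyme may bind their inflammatory components into aggregates that a membrane retains. Such lysates need testing unfiltered, once plating has shown them to be sterile. Your cultures grew with no additions, so there is no lysin to form those aggregates. You are asking about soluble material, and your supernatants still contain live bacteria that could kill the monocytes.

1. Pass an equal volume of each supernatant through the same type of low-binding 0.22 µm filter. Filter the unused broth too, as your vehicle control.
2. Spread 100 µL of each filtrate on agar and incubate at least overnight at 37°C. Use only samples that give no colonies.
3. Make several dilutions of each filtrate in the filtered broth, so that every well receives the same amount of broth.
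4. Seed about 50,000 monocytes per well in 180 µL of medium, with antibiotics to which all three strains are susceptible.
5. Add 20 µL of each dilution to triplicate wells. Include broth alone, cell medium alone and a known agonist. Broth can stimulate monocytes by itself, and the first two controls will show you how much.
6. Incubate for 20 hours, then read the reporter and measure monocyte viability. A toxic sample can give a low signal even when it is rich in agonists.
7. Divide each sample's signal by the broth signal to obtain fold activation.

Compare the strains at matching dilutions where the cells remain healthy and the readout is in its linear range. Repeat with independently grown cultures before settling on an order, since triplicate wells do not capture variation between cultures. Report the result as the activity of cell-free culture filtrate at the density you harvested.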